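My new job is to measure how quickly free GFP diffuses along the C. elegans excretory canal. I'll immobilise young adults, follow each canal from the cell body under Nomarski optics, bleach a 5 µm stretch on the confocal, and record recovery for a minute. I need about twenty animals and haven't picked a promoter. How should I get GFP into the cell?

The customary choice is pgp-12, which means borrowing a label advertised as belonging to one cell. When such a label alone assigns identity, anything else bearing it gets included. Mapping the HUSH silencing complex by its subunit MPP8 goes wrong that way, since MPP8 also binds the genome without HUSH. With pgp-12, expression in other embryonic tissues leaves the site of a rescue uncertain when it's scored at hatching.

Does the promoter assign identity for me? No, I'm choosing every bleached stretch by its anatomy, tracing an unmistakable tube from its cell body. A fluorescent cell elsewhere, at any age, can't become one of my measurements. The promoter only has to fill the canal with GFP.

I'll use pgp-12::GFP, pick a line bright enough for rapid imaging, and start bleaching.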